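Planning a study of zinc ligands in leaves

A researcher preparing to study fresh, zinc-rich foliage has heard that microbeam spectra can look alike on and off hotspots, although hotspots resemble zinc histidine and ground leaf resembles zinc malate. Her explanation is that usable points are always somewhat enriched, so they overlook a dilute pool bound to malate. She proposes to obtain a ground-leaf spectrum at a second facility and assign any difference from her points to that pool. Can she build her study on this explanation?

The explanation is possible, but it is not established, and the study should test it. Clean microbeam spectra do require enough metal, so dilute zinc could go unsampled. However, grinding may itself move zinc onto organic acids, and drying, beam damage or an energy offset could contribute. Her design changes both preparation and beamline, so it cannot separate these causes. The pattern also needs checking in her plant. It is known in spinach from smelter-contaminated soil, at roughly 1,400 mg of zinc per kg of dry leaf, whereas even bulk radish leaf looks mainly histidine-like.

The most important change is to measure the same tissue at one beamline. She should record hotspots, off-hotspot points and a broad intact area, then grind the tissue and remeasure it. All spectra need zinc foil calibration and common standards, since the two candidate edges differ by only about 1 eV. Successive scans should be compared for damage.

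Next, she should locate her points on the intensity histogram of a representative map, allowing for thickness. The background-subtracted counts within the sampled range, divided by the map's total, give its share of the zinc, w. If a species is assumed to have its fitted fraction f throughout that range, its whole-leaf fraction lies between w × f and w × f + 1 − w. These limits correspond to none or all of the unsampled zinc being that species.

A broad intact spectrum that no mixture of the points reproduces indicates a missed pool, for which longer counting or summed weak spectra are worth trying first. A change on grinding indicates a preparation artifact, for which the first resort is the broad beam on intact tissue. Agreement throughout supports treating the points as representative.

She should therefore adopt the single-beamline comparison, report her points as local with their relative loadings, and rest whole-leaf claims on the bulk spectrum.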